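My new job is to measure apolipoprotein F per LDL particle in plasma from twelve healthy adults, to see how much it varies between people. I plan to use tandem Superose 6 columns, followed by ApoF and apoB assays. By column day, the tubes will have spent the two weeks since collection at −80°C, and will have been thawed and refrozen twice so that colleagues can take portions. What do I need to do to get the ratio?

The sample history deserves a moment's thought. The trouble I know of with ApoF comes from months of storage. In human plasma at −80°C, bench experience puts the loss from the LDL peak at about a fifth by six months, with a new peak appearing around 96 kDa. For archived tubes, I would add the two peaks and call the answer an estimate.

Mine will be two weeks old, comfortably inside the two months for which the LDL peak alone is right. That leaves the two thaws. The profile survives several freeze-thaw cycles, so they give me nothing to correct either. I can follow the normal procedure.

First I'll measure plasma lipids, and only then pass the thawed plasma through a 0.45 µm filter. The order matters because the filter lets ApoF through but can take out up to half the triglyceride. I also want to know about any hypertriglyceridemic donor, whose LDL may have no detectable ApoF.

Next I'll load 400 µL and collect 1 mL fractions. Cholesterol will show me where LDL elutes. I'll run the ApoF ELISA from ahead of LDL to beyond albumin, and draw the peak boundaries at the valleys. Assaying some of the filtered plasma too will let me check recovery, which should be about 90% or better across the whole profile, including HDL.

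For each LDL fraction, I'll multiply ApoF concentration by fraction volume, then total the amounts. Dividing by 0.400 mL gives the concentration in plasma. For the ratio, I'll total apoB over the whole LDL peak, convert both proteins to moles, and divide ApoF by apoB, since each LDL particle has one apoB.

I'll record the storage time and thaws with the methods, and report ApoF per particle from the LDL peak alone, with no correction.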